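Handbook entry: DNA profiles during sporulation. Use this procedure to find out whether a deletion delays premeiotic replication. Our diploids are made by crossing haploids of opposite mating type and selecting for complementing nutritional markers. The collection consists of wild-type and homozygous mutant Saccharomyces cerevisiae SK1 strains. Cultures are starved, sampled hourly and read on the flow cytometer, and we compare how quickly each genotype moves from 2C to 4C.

Use the diploids as they are. Nutritional selection is a concern in fission yeast, where ordinary h⁺/h⁻ diploids selected by ade6 complementation include cells that mate or express only one mating type, probably because mat1 keeps switching. Those cells distort DNA profiles, and the remedy is nonswitching H1Δ17 parents with a different drug marker linked to each mat1 allele. Our strains are budding yeast. Their switching depends on HO, which is repressed in MATa/MATα diploids, so no rebuilding is needed.

1. Revive each strain on glycerol agar, then streak on YPD for single colonies. Sporulation requires respiration, and glycerol excludes cells that cannot respire.
2. Grow three colonies per genotype overnight in liquid YPD at 30°C. Separate cultures show how much timing varies without any genetic difference.
3. Dilute into acetate presporulation medium and grow overnight, treating all strains alike. Growth history affects how promptly cells enter meiosis.
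4. Wash and resuspend at equal densities in potassium acetate sporulation medium. Shake vigorously in flasks filled to about one tenth of their volume, because poor aeration can resemble a mutant delay.
5. Fix samples in 70% ethanol at transfer and hourly for eight hours. The first sample shows how many cells began at 4C.
6. Treat with RNase and proteinase K, sonicate briefly and stain the DNA. RNA adds background, and attached cells exaggerate DNA content.
7. Gate on single cells and plot the 4C fraction against time. Run wild type on the same day so that medium and handling are matched.
8. Examine DAPI-stained nuclei and count asci at 24 hours, since replication alone does not prove meiosis.

Report a reproducible lag behind wild type as delayed replication in the mutant.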